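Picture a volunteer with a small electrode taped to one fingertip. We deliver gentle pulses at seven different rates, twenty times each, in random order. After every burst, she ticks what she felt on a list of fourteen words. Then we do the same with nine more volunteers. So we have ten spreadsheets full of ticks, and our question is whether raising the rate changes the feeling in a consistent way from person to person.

Your instinct will be to correlate the spreadsheets. But suppose I switch from "knocking" to "humming" at the fourth rate, and you switch from "throbbing" to "fizzing" there too. We agree exactly on where the change comes, and our correlation is dismal. Could we subtract each word's baseline? My change would still sit in my columns, and yours in yours.

So ask how far apart two rates are for me alone. Drop the trials I didn't feel, and find the proportion of the rest on which I chose each word at each rate. Take two rates, square the difference for every word, sum, and take the root. That distance doesn't care which words moved. Seven rates make 21 distinct pairs, so I get 21 distances, and so do you. Now correlate those, and average over all pairs of volunteers.

What would chance give? Shuffle each person's rate labels many times and recompute. Also check whether one big jump, or sheer intensity, explains the pattern. And claim only that we find the same rates similar. You haven't shown that my sensation is yours.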